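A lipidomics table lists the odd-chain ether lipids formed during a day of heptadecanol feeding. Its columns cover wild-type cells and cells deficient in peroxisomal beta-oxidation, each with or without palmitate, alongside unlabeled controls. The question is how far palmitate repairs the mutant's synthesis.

Label flows into two pools, ether PE and ether PC, so any change in the total equals ΔPE + ΔPC. With palmitate, the mutant's PE nearly normalizes, yet its ΔPC is about zero. Wild-type ΔPC is strongly negative. Hence PC hides rescue, while adding the pools blunts fold recovery and depresses the reference.

Keep the terms apart. For each, take labeled minus unlabeled signal, normalized to class standard and protein. Read rescue from the mutant's gain in PE(O-39:7), against both wild-type conditions, and list PC(O-37:4) separately. Beyond HeLa cells, verify this pattern yourself.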